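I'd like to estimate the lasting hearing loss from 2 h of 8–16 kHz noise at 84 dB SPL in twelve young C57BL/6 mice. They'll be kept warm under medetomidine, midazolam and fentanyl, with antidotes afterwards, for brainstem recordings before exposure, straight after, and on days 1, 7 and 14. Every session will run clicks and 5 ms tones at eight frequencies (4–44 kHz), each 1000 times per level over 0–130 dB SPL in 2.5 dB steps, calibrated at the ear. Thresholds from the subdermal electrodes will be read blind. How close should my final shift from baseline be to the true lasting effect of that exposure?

A brainstem threshold is measured by playing sound into the same cochlea you are trying to assess, so the test has to be harmless compared with the exposure. Ordinarily it is, because the pips are brief and stop at around 80–90 dB. Your series continues to 130 dB SPL, though, so let me add up the dose.

A thousand 5 ms tones make 5 seconds of sound per level and frequency. At 130 dB, the intensity is about 40,000 times that at 84 dB, so those 5 seconds carry the energy of roughly 55 hours at your exposure level. Including the lower steps and all eight frequencies, one session delivers very roughly 500 times the energy of the two-hour noise, before counting clicks. Ramps would reduce that somewhat, but these levels can destroy mouse hair cells outright.

Your final shift therefore won't be a usable estimate. The baseline session would injure the ears before the noise began, and later sessions would add damage. I'd expect a large permanent loss, whereas 84 dB alone would probably leave little or none. Warming, antidotes and blind reading cannot separate the two.

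I'd cap the series near 80 dB, which brings the tone energy below roughly 1% of the exposure, ascend only until just past threshold, and record absent responses as above the ceiling. Include sham-exposed mice tested on the same schedule to measure any remaining drift.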